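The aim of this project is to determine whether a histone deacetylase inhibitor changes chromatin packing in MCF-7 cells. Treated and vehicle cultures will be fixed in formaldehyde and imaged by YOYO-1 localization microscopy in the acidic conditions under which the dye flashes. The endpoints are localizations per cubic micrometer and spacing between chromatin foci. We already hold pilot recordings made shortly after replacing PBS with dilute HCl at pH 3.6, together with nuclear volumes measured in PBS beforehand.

The straightforward procedure is to exchange into acid and assume that fixation preserves the geometry, but it does not. Within ten minutes nuclei can contract by roughly 40% in volume, despite the low salt, which alters both endpoints. Background and bleaching also worsen, and localizations are fewer. We will therefore reach the working pH slowly, which greatly reduces distortion.

Permeabilized, RNase-treated cells will be stained with about 12 nM YOYO-1 for 45–60 minutes and washed. They will be sealed in newly prepared PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, so that gluconic acid accumulates in place. Stored buffer is excluded because it is already acidic, and pyranose oxidase because it does not acidify.

A companion preparation will provide pH readings over three to five hours. We expect values below 4 at around three hours and near 3.7 by five. Acquisition will begin once fluorescence has declined to roughly 20% and separate flashes are visible at 1–2 kW/cm² near 490 nm.

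Preservation will be assessed in both groups using a 12-minute EdU pulse, detected after fixation with a spectrally separate dye. Paired 3D confocal stacks, taken before and after acidification, will supply volumes, focus counts and nearest-neighbor centroid distances. Detection typically drops by about a tenth, so a small rise in spacing will not be read as swelling. These stacks cannot establish preservation at the finest scales.

Pilot data will be reported separately. Lacking paired volumes, we will estimate their density during recording as N/(0.6 × V), where N is the count and V the PBS volume, and label it accordingly, since it is about 1.7 times N/V. The factor is provisional, being drawn from a single cell line, and will not be applied to slowly acidified samples. Pilot spacings will be omitted, because rescaling may not restore fine structure.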